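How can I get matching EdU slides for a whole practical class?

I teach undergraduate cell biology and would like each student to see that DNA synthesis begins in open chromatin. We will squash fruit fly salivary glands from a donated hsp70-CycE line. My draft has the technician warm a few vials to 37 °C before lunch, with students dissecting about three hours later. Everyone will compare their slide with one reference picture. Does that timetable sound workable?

Your students would get plenty of fluorescence but many different patterns. Following 37 °C, nuclei straggle into S phase, most likely because heat blocks transcription and some cells recover sooner than others. Three hours on, they can all be labeled without being in step.

Have the technician give half an hour at 35 °C, which narrows entry to around 20 minutes. Only larvae that are about to pupate should go in, as younger glands are still running their own replication cycles. Leave the animals on the bench afterward, and have students dissect between 70 and 90 minutes after the warming ends. Aim for the later end if everyone needs a labeled nucleus. They should soak the glands for 7–10 minutes in PBS containing 4 µM EdU and fix without delay.

Provide two reference pictures, one with scattered bright sites in puffs and decondensed regions, and one with the stronger paired stripes that follow.

These conditions have not been finely optimized, so rehearse with your line. Try ten-minute intervals across 60–100 minutes, include equally mature unwarmed larvae, and build the class around the first interval when nearly every nucleus looks early.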